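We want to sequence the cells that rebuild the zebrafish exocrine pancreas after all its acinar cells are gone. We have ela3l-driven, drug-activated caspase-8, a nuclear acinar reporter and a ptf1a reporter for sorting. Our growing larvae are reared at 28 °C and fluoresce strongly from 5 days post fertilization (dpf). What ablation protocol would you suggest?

Your design rests on the word "all", and a strong signal can't vouch for every cell. Those that a tool fails to reach get mixed into the result and blur it. People who transfect several plasmids together face this too: for unknown reasons, many cells showing one marker don't express the full set.

In your fish, the glow probably hides immature cells that won't make caspase until after washout. Treat at 5–7 dpf and about 6% of the tissue remains and soon proliferates. Its descendants could swamp the rare progenitors in your libraries.

Set the date by the slowing of developmental proliferation, at about 7 dpf. Give 5 µM AP20187 then, and wash out at 9 dpf, which removes virtually all acinar cells. Before sequencing, use 48-hour EdU labels to verify that hardly any acinar nuclei are dividing through day 4 after washout. Then collect across that pause and the acceleration at days 6–8, including the few ptf1a-positive, ela3l-negative cells in the pancreatic head, which are the likely source of recovery.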